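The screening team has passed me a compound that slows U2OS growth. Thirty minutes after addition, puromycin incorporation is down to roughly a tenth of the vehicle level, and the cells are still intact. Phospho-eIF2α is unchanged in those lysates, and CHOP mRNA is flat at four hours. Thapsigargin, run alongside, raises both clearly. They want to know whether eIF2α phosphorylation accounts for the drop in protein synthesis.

My first thought is whether I can trust a negative blot. I wouldn't if these were cells that had lived for weeks with a slight translation defect. A weak, adapted integrated stress response can escape both blots and transcript assays, and thapsigargin says little about sensitivity at that level. That would call for a normalized ATF4 translation reporter with reversal controls.

But these cells lose most of their translation in half an hour. If eIF2α phosphorylation were doing that, it would be a large, acute response, just the kind that thapsigargin shows we can detect. The control fits the question, and the lysates were taken while translation was suppressed. I can read the blot in the ordinary way.

I'll finish with the routine checks.

1. I'll treat parallel wells with vehicle, compound or thapsigargin, and harvest at 15, 30 and 60 minutes, each after a ten-minute puromycin pulse.
2. I'll lyse them cold with phosphatase inhibitors, and run the conditions together at unsaturated exposures.
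3. I'll divide phospho-eIF2α by total eIF2α, and puromycin signal by total protein, expressing each relative to time-matched vehicle.
4. I'll compare those two measurements within each lysate. This is the comparison that matters most, because thapsigargin should show me how much phosphorylation accompanies a substantial shutdown in these cells.
5. I'll repeat on three separate days and treat the days as replicates.

The CHOP result gets less weight, since its induction depends on making ATF4 protein, which a severe translation block could prevent.

If the pattern holds, I'll tell the team that increased eIF2α phosphorylation does not account for the rapid shutdown. Their next useful experiment would be a polysome profile, to help distinguish another initiation defect from an elongation block.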